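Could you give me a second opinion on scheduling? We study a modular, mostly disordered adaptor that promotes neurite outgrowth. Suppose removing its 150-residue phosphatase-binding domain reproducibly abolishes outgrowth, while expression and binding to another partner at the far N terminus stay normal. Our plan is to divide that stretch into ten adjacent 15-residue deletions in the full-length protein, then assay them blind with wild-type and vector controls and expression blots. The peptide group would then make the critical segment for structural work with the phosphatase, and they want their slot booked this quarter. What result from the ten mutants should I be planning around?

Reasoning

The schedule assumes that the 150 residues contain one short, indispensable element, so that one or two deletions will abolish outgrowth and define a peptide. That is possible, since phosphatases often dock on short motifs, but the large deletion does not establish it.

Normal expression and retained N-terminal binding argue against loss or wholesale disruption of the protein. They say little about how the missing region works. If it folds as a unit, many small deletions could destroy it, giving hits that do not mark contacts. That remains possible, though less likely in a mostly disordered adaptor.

Does the outgrowth activity have to lie in that region at all? Cutting out 150 residues also changes the position and surroundings of whatever borders them. A neighboring element could stop working although its sequence is untouched, and binding at the far N terminus would tell you nothing about it. In that case the phosphatase might be irrelevant to outgrowth.

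The schedule therefore has to allow for all ten mutants supporting normal outgrowth. Build them, but continue the 15-residue deletions without gaps into both flanks. Add tagged truncations from both ends of the protein, including fragments lacking the whole domain, and assay these for outgrowth too.

If an internal deletion abolishes outgrowth and lies within the smallest active fragment, the domain gains support. If only a flanking deletion does, and a fragment carrying that flank works without the domain, the activity belongs to the flank and the partner needs rethinking. If no small deletion matters, redundancy, spacing and folding remain open, and the fragments will help separate them. Test any hit with a scrambled replacement of the same length, because restored outgrowth would mark it as a probable spacer.

Do not make a firm peptide booking this quarter on the strength of the ten mutants. Commit once the map identifies a segment and gives you reason to pair it with the phosphatase.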